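**Handout: what moved?**

A doubled ratio of phosphorylated to total AKT looks like twice as much phosphorylated enzyme. Yet prolonged exposure to some inhibitors lowers the cell's total AKT, by an unknown mechanism, and halving the total gives exactly that doubling. Measuring each band against an independent loading control reveals which one changed.

A quotient cannot tell you whether its upper or lower term is responsible, so the two must be examined separately.

**Exercise**

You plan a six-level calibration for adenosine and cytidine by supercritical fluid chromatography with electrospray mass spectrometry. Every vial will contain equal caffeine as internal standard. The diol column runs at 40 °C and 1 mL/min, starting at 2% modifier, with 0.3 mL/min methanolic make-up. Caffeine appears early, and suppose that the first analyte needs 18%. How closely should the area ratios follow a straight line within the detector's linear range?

**Solution**

The calibration treats caffeine's signal as fixed, just as the blot treats total AKT, but equal amounts need not give equal signals. Caffeine elutes in CO2-rich mobile phase, where the spray probably pulses despite the make-up. Its area can wander by something like 15% while its retention time barely moves.

AKT loss biases a ratio upward, but here points will fall on both sides of the line. Expect a potentially ragged calibration, with both analytes deviating together, which is easily blamed on pipetting.

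Plot the raw areas separately to locate the scatter. Then address its likely source by starting a few points below the first analyte, at about 14%. How much this helps must be measured, so inject one spiked sample six times at each start and compare the relative standard deviations of areas and ratios. Verify that the analytes stay resolved. If caffeine is lost in the solvent front, or dividing by it still adds variation, recalibrate with a labelled nucleoside that elutes alongside the analytes.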